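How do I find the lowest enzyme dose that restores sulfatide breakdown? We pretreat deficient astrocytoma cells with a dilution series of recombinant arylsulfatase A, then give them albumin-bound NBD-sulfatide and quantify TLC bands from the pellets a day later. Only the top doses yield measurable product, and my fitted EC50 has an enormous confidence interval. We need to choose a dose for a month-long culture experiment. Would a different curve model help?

Refitting will not recover signal that never reached the plate. Cells shed most of their NBD-labeled metabolites, so a low dose may be working while its pellet looks blank. Albumin compounds the trouble by supplying little substrate.

Rerun the series with the lipid delivered like a plasmid, taking advantage of its negative charge. For a 35 mm dish, put 5 nmol of NBD-sulfatide into 1.5 µL methanol, stir in 1.5 µL FuGENE HD, and transfer it to the medium. Expect something like triple or quadruple the uptake. That estimate is thinly supported, so verify loading and viability against your present carrier first.

Wash after 6 hours and harvest the supernatant after another 18. Capture its lipids on a conditioned C18 cartridge, rinse with 4 mM HCl, elute in chloroform/methanol (1:1), and dry them for TLC.

Your response variable is released galactosylceramide plus fatty acid, normalized to cell protein, minus the value for cells given no enzyme. Fit that against log dose, and include wild-type or corrected cells to define what restored breakdown looks like.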